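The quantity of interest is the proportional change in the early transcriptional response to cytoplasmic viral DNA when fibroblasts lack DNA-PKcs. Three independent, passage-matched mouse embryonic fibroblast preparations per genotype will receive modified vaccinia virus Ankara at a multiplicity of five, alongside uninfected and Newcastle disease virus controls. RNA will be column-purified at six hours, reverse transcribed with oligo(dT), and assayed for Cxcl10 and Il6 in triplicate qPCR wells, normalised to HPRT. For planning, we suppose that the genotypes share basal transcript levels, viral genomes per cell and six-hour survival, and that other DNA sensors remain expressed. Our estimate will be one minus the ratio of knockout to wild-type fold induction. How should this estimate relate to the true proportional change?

Vaccinia accelerates host mRNA decay, so HPRT may have fallen by six hours, inflating fold induction relative to uninfected cells. To bias our estimate, however, that fall would have to differ between genotypes. Both carry the same number of viral genomes for the same time and survive equally, so virus-driven decay should be similar, and a common factor cancels in the ratio. For illustration, if HPRT halved in both, true inductions of 40-fold and 10-fold would read as 80-fold and 20-fold, giving a 75% reduction either way. Shared basal levels mean that the uninfected denominators cancel too.

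The estimate should therefore track the true proportional change, within sampling error. Signalling through other DNA sensors is part of the response that remains without DNA-PKcs, so it belongs in the result. We will report Cxcl10 and Il6 separately, calculating intervals on the Ct scale from the three independent preparations after averaging technical wells. A preserved response to Newcastle disease virus will indicate that any deficit is selective for DNA sensing.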